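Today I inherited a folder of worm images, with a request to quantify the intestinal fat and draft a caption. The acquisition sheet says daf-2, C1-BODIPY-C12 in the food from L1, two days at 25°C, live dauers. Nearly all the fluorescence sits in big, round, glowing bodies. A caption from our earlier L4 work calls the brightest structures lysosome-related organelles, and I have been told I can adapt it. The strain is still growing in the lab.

I should provisionally treat the glowing bodies as lipid droplets and request a glo-4 control before finalising anything. The old caption fits L4 animals, but these are day 0 daf-2 dauers, where the strong signal comes mainly from droplets. Reusing it would misname most of the fluorescence and leave real fat out of my measurements. Fat stockpiling before dauer might explain the switch, though that is untested.

I need daf-2 with and without glo-4, labelled together from L1 and photographed at 48 hours without touching the microscope settings. The mutation removes gut granules. If I still see the same bodies, I can keep them in my masks. If they are gone, they were probably granules, and I will quantify fixed, stained worms instead. I will also ask for Oil Red O on siblings to see whether the patterns agree.

Assuming both checks pass, my caption will say that the structures are predominantly lipid droplets, giving the age and labelling route. I won't attach a percentage or extend the claim to older dauers.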